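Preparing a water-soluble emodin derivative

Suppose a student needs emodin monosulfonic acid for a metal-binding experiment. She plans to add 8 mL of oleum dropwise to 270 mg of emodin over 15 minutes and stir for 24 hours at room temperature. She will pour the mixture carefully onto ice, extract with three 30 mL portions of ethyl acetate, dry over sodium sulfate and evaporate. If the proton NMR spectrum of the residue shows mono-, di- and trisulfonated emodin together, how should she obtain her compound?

The first spectrum of this residue describes a temporary mixture. When the worked-up crude from emodin and oleum is stirred in acetonitrile/hexane at room temperature, the di- and trisulfonated products lose their extra sulfonic acid groups within about three hours, and one monosulfonic acid remains. A chemist who runs a column at once is laboring to remove compounds that would have become product. One who discards the batch is abandoning a usable reaction.

The student should keep her first spectrum as a baseline, stir the residue in acetonitrile/hexane, and record new spectra after one and three hours. When a single compound remains, she should purify it on silica with 10:1 ethyl acetate/ethanol. The yield is roughly three quarters. Three aromatic protons and an [M−H]⁻ peak matching the calculated m/z of 349.0024 fit monosulfonation, while carbon and two-dimensional NMR are needed to confirm the exact structure.

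Whether milder sulfonation would give a better yield is unsettled. With this crude in the flask, however, the right course is to stir, measure again and only then purify.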